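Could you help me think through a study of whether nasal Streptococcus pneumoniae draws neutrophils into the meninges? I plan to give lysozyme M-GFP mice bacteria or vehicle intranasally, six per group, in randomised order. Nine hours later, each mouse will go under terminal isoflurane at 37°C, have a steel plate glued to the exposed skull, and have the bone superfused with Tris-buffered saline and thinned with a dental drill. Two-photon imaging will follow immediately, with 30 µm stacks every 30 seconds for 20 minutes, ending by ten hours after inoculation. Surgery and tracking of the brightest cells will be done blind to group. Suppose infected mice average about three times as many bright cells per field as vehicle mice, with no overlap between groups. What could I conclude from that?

Let's start with what thinned-skull imaging relies on. It was developed largely for looking at cortex, and assumes that the tissue beneath the bone stays reasonably undisturbed. Our meninges lie directly under the drill, so heat, vibration and then laser exposure could recruit neutrophils by themselves. However, both groups get the same surgery, in random order and blind. To create a threefold difference without overlap, the damage would have to be consistently worse in infected mice. Infection might prime a stronger response to injury, but we finish within an hour, while recruitment into tissue is generally still building. That is unlikely to explain most of the gap, and we can check it by seeing whether the difference is already present in the first stacks and stays fairly steady.

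We also rely on knowing which layer we are in. Skull contains marrow packed with GFP-bright neutrophils, which could inflate counts if included. But marrow forms crowded pockets enclosed by bone, quite unlike scattered cells beneath it, and blinded preparation gives us no reason to sample it more in one group. We should count below the inner bone surface and separate cells in vessels from those outside.

Finally, lysozyme M-GFP also labels monocytes and macrophages. Neutrophils are usually the brightest, and are smaller and more mobile than resident macrophages, so selecting bright cells with one fixed threshold should give us mostly neutrophils, especially this early. Ly6G staining would confirm that.

We could therefore conclude that nasal pneumococcal exposure increases bright myeloid cells, very probably neutrophils, in the imaged meninges about threefold by nine to ten hours. Complete separation with six mice per group is convincing evidence of recruitment. It would not establish that bacteria entered the meninges, since signals from the infected nose or the circulation could also draw cells there.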